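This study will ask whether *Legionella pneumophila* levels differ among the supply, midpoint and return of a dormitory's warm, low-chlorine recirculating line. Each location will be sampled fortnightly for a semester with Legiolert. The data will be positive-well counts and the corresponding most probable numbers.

Each location will be validated separately, since false positives can saturate one while another reads correctly. That pattern is known from one port on copper-silver-treated PVC plumbing and might occur here.

Before disposal, all initial trays and any saturated, surprising or decisive ones will have five to ten random positive wells tested by *L. pneumophila* qPCR. If a spiked aliquot fails, we will dilute or purify and repeat.

Consistently confirmed locations will contribute their counts. Locations failing despite an amplifying spike will remain under confirmation and be assessed from plates and confirmed results.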